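Even a shrinking neutrophil can carry a "swelling-activated" current. According to my reading, exchange with the recording pipette's solution turns it on, and the large anions substituted for chloride still pass through the channel. Both standard precautions thus leave some current, which gets counted with the small cation currents under study.

What I take from this is that making a route difficult doesn't close it, and whatever still comes through is liable to be given another name.

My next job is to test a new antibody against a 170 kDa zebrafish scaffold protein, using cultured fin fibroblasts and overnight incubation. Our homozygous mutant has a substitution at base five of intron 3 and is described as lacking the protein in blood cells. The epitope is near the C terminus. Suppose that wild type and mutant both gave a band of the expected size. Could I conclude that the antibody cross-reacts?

I would be treating a difficult route as a closed one. The poor splice donor is my substitute anion, and any surviving scaffold is the stray current, which I would misname as an unrelated protein. All the coding exons remain. Some correct splicing could preserve the epitope, as could an in-frame skip, and losing thirty codons would remove only about 3 kDa. I might throw away an antibody for telling the truth.

I can only suspect this in fish. Still, a splice mutant reported blank in one cell type can make protein in another, as mouse Atchoum fibroblasts do with GCN2. I will assume that ours may too, and put fin fibroblasts from a validated deletion on the same membrane. If they also show the band, cross-reactivity is likely. If they alone lack it, I will keep the antibody, express the splice mutant's loading-normalised signal as a fraction of wild type, and switch to the deletion as my negative control.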